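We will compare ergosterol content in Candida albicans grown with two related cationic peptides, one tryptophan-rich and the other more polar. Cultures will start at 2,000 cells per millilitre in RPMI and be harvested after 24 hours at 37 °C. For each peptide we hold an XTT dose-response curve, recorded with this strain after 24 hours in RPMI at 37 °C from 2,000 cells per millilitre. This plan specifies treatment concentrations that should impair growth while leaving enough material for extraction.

Dose selection. Related peptides need separate conversions when their potency comes from brief killing assays in low-salt buffer. Salt may barely hinder one and disable another, while changes in cell density, exposure and endpoint can offset a small penalty. Our curves were obtained in the medium, at the inoculum and over the duration we will use, so they already include these effects. We will read doses directly from them, with no salt adjustment or additional salt tolerance testing.

For each peptide, we will identify the concentration that reduces XTT signal by 90% and start at one quarter to one half of it. We will use the lower end if the curve suggests that biomass would otherwise be insufficient.

Sample acceptance and analysis. A dilution plate will accompany the cultures as a routine check. We will extract samples that show substantial growth below that of untreated controls and mostly intact membranes. Ergosterol will be normalised to dry mass and compared with controls across independent cultures, with growth inhibition reported alongside it.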